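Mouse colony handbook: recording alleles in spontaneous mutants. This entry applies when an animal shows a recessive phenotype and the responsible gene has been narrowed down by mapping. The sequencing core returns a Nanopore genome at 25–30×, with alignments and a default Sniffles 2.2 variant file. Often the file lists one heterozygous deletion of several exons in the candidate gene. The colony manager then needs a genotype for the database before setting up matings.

1. Enter "undetermined". The caller's depth filter for events over 50 kb can hide a larger deletion opposite a correctly reported one.
2. Chart coverage through the gene and a few flanking megabases, because rejected variants still alter depth. Ratios to the diploid baseline near 0.5, 1.5 and 2 indicate one, three and four copies.
3. Call again using `--long-del-coverage 1.5` to retrieve filtered deletions. This is lenient, so verify junction reads and reduced coverage.
4. Judge large gains from the chart before finalising the record, because parameter changes and realignment can both leave them uncalled.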